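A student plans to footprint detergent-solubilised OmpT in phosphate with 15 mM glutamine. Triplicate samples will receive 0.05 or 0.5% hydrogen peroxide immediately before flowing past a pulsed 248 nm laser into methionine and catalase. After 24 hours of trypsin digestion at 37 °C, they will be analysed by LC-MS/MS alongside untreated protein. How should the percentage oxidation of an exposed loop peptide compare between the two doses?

The two doses correspond to about 15 and 150 mM peroxide. Peroxide absorbs weakly at 248 nm, so even the higher dose barely attenuates the beam across a narrow capillary. If a pulse splits roughly 1% of it, the initial hydroxyl radical concentrations are of the order of 0.2 and 2 mM. Neither exhausts 15 mM glutamine.

The first concern is whether competing reactions cancel that tenfold gain. Glutamine removes radicals at roughly 8 million per second, and detergent adds a similar amount of scavenging at both doses. Peroxide itself contributes roughly 0.4 million per second at the low dose and 4 million at the high dose. Radical recombination is minor at the low dose, but initially reaches roughly 20 million per second at the high one. Together these shorten the radical lifetime and reduce the gain in exposure to about fivefold. A very reactive peptide will show less as its unmodified form is depleted.

The second concern is oxidation without the laser, which untreated protein does not fully control for. Peroxide attacks exposed methionine at roughly 0.01 per molar per second, giving about 1% per minute at the low dose and 10% at the high dose. This can matter for a methionine peptide if the mixture waits in the syringe, but most other side chains barely react in that time. Catalase and free methionine then remove the oxidant, so the long digestion should add only a background shared with the untreated sample. A peroxide-containing, laser-off sample would correct any methionine peptides.

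The exposed loop peptide should therefore be clearly more oxidised at 0.5% than at 0.05%, by severalfold but less than tenfold. As a rough illustration, 3% modification at the low dose might become 10 to 15% at the high dose.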